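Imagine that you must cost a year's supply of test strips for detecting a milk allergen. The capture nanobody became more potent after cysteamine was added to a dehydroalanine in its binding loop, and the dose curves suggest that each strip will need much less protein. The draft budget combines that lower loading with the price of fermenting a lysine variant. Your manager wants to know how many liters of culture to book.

That budget borrows one molecule's potency for another. The adduct contains D and L epimers and may have an altered loop, so all-L lysine protein could lose the whole advantage. Calculate liters as adduct required divided by the product of precursor yield per liter and modification recovery, and include reagent costs.

Nobody knows how often such swaps fail. Run matched dilutions of the original nanobody, the adduct, and the lysine variant with and without the chemical treatment. Adopt the cheaper budget only if untreated lysine performs like the adduct.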